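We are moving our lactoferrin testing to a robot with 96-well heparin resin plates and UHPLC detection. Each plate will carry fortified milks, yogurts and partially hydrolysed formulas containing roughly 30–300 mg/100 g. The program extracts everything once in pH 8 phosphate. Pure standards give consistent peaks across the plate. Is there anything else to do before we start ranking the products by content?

Your ranking could reflect how readily each food gives up its lactoferrin. Pure standards encounter neither the food that may retain the protein nor the calcium that impedes heparin binding, whatever the format.

Reserve wells for every product with and without a known addition made before extraction. Divide the measured increase by the addition, aiming for at least 90%. Begin with two warm extractions in your present buffer. It is often adequate, though experience with hydrolysed formula varies greatly among laboratories and nobody has established why.

For products that fail, fill a second reservoir with fresh phosphate plus urea (2 M), NaCl (80 mM), EDTA (4 mM) and Tween 20 (0.16%), finally adjusted to pH 6.0. Leaving this mixture at pH 8 costs recovery, whereas the urea leaves binding intact. Screening additives only in separate wells could hide their combined benefit. Allow for two or three extraction cycles under 100 mg/100 g.

Evidence for the mixture is limited to one laboratory, so verify standard binding and product recovery on your plates before ranking anything.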